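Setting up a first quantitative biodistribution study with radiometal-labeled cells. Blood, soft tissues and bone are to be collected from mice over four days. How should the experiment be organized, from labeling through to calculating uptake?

I'd use ⁸⁹Zr-oxine, with four or five mice per group at 2, 24, 48 and 96 hours. ¹¹¹In-oxine is a good alternative if you have SPECT. Run a labeling pilot first to check viability, function and retention over four days, and preweigh all collection tubes.

Label in protein-free buffer for 15 to 30 minutes, aiming for 10 to 20 kBq per million cells. Wash until over 95% of the activity is cell-associated, and confirm viability above 90%. Inject about one to five million cells, depending on cell type, in 100 to 150 µL. Record syringe activity before and after, with times, and keep three standards containing known fractions of the dose.

Released zirconium inflates blood and bone counts, so get it excreted with deferoxamine, 50 mg/kg intramuscularly, 30 minutes before the cells and then three times daily, alternating legs. Add this to your animal approval, and pilot its effect on label retention and cell function. Clearance is incomplete, so include a few mice given cell-free tracer with and without it, plus a cell group without it.

At each endpoint, collect blood first, then lungs, liver, spleen, kidneys, muscle, your target tissue, femur and tail. Blot and weigh the tissues, clean tools between them, and separate marrow from bone. Count with the standards and blanks at similar volumes, within the counter's linear range.

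Subtract background and correct everything to injection time, using 78.4 hours for the ⁸⁹Zr half-life. Convert the standards to injected counts, subtracting syringe residue and tail activity. Then %ID/g is 100 times tissue counts, divided by injected counts and by tissue mass in grams. Report %ID per organ too. Check blood values against donor-specific qPCR before treating them as cell numbers.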